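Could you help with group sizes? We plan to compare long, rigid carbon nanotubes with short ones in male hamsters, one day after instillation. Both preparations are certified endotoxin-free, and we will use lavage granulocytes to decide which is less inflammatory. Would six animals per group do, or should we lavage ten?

Endotoxin is the usual worry, but your certification covers that.

Before counting animals, notice that you measure only the portion that a collection step delivers. If that share differs between groups, replication cannot remove the bias. In worm extracts, a protein can seem depleted in a mutant, blot after blot, because more of it sediments with the discarded membranes.

Your equivalent of that pellet is the lung. Long tubes might trap cells in congested tissue and so look gentler.

In mice, lavage can understate acute inflammation from long mineral fibres enough to reverse a ranking. For hamsters and nanotubes, this is a suspicion to test. Size the lavage groups from their expected variance, then budget separate histology animals, perhaps four per group, for the same time point. Score all their unlavaged lobes blind and rank on both readouts, withholding judgement where severe lesions accompany modest counts.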